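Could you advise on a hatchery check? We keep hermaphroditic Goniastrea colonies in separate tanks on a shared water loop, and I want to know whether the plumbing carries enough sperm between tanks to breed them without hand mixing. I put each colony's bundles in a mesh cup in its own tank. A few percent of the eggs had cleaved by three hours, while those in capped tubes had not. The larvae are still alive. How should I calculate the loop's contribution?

Eggs collected in bundles have already met their parent's sperm, so your few percent could all be selfing. Blank tubes cannot exclude this, partly because selfing can start hours late. Evidence for that delay is slim, so recount at six hours next time.

Genotype the larvae and all broodstock at several hundred SNPs, allowing each mother to be the father too. Count larvae with non-maternal alleles, beyond genotyping error, as outcrossed. Multiply their share by total fertilisation to get the loop's contribution. Until then, that contribution could be zero.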